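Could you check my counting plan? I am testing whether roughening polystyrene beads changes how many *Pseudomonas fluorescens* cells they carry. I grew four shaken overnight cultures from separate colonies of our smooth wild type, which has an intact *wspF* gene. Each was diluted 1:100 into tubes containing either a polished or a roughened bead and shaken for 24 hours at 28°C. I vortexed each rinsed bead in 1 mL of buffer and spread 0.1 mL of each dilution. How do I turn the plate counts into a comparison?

Use the total colony count. Bead counts need splitting by colony type when the starting strain is a wrinkly matrix overproducer, such as a *wspF* mutant. Its matrix is costly, so smooth derivatives that make less can become common within an overnight culture and a day with beads. You started with the smooth wild type, which has no such overproduction to escape, so the ordinary calculation applies.

1. Choose plates with about 30 to 300 colonies.
2. Calculate colony-forming units (CFU) per bead as colonies × dilution factor × recovery volume / plated volume. With your volumes, this is colonies × dilution factor × 10.
3. For each starting culture, subtract the log10 CFU on the polished bead from the log10 CFU on the roughened bead.
4. Average the four differences and calculate a 95% confidence interval, using a t distribution with three degrees of freedom.
5. Raise 10 to the mean and to each confidence limit.

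Report the result as the fold change in viable cells recovered per bead after roughening.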